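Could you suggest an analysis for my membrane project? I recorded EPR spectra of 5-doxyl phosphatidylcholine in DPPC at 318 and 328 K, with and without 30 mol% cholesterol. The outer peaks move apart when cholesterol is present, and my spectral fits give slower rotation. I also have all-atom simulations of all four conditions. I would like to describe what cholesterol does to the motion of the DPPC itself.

Measure the DPPC directly in your simulations, treating alignment and speed as two questions. Your label may take twice as long to relax while the ordinary chains become much more ordered and keep nearly the same correlation time. Nor can you derive time from order: narrowing a wobbling cone at fixed diffusion predicts faster relaxation, but slower diffusion can cancel that gain.

Build unit axes u from the cross product of the label's two N–C bonds and from that of the two C–H bonds on DPPC's sn-2 carbon 5. One C–H bond alone reports different motion.

For each, average C(t) = ⟨P2(u(0)·u(t))⟩ across molecules and starting frames, P2 being the second Legendre polynomial. Make sure it levels off, then fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Tabulate the order S and effective time wτ1 + (1 − w)τ2 for all four conditions, without sharing a probe-to-host conversion between them.

Not every group finds this pattern, so verify yours. Spectra calculated from the trajectories test the label, while DPPC times need independent data such as NMR relaxation.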